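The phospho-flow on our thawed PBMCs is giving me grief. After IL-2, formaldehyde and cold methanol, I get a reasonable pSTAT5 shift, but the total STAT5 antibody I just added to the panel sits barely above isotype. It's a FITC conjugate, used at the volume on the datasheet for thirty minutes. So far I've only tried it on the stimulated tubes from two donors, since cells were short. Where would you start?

I'd start with a titration, leaving out the pSTAT5 antibody. My best bet is weak staining, since FITC is dim and not every clone tolerates methanol, but stimulated tubes alone can't exclude epitope masking.

1. Confirm the clone is validated for methanol, then try half, one and two times the volume for an hour at room temperature. A cell line such as K562 will spare your PBMCs.
2. Split one donor into unstimulated and IL-2 tubes, staining each with and without anti-pSTAT5. Recovery without it means competition, so stain total first or change clones. Signal only in unstimulated cells suggests activation hides the epitope, which needs another clone.
3. If everything stays dim, move to a methanol-validated clone in PE or Alexa Fluor 647.

Wash twice after methanol, since carryover impairs staining.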